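A yeast complex I mutant that keeps oxidising NADH despite an inhibitor is easily declared resistant. It may actually be dead, with the activity belonging to NDH2, an inhibitor-insensitive enzyme carried through purification in variable amounts.

Drug disappearing from a microsome incubation is just as easily declared metabolised. Yet non-metabolic loss can be large, and differs between preparations for unknown reasons, so each needs its own cofactor-free control. The mechanisms differ, but both errors award a combined total to one contributor.

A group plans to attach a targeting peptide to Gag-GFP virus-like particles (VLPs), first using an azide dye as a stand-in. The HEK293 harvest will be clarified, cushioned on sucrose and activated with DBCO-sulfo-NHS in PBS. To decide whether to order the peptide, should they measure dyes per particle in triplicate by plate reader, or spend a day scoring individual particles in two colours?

The plate reader also delivers a combined total, open to inflation by anything else that reacts. Extracellular vesicles accompany VLPs as NDH2 accompanies complex I, and the dye they take resembles the non-metabolic loss. The group could buy peptide only to decorate vesicles.

A shared cellular source does not ensure shared reactivity. Hundreds of dyes per particle can coexist with only about 5% of VLPs detectably labelled. Choose imaging, and divide double positives by all Gag-positive particles. Omitting DBCO darkens both populations, so the informative control is matched mock-transfection vesicles, labelled identically. If vesicles account for the dye, use them as the carrier or test genetic display on the VLPs.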